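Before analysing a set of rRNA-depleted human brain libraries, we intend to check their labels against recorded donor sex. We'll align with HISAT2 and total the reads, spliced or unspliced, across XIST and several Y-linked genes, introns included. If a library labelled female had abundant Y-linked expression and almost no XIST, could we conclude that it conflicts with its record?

Best answer. You will be aligning a lot of repetitive RNA, and reads with near matches close by can be split between them for a better score. HISAT2 produces plausible but false introns like this, so junction studies need to screen flank similarity and copy number. It may well happen in your files.

To mislead you, however, the error would have to change the quantity you use. Splitting a read between nearby copies changes its apparent structure and sometimes moves it to another locus, but reads from the genes' unique sequence are unaffected. A small share of misplaced repeat reads cannot erase XIST expression or create abundant expression across several Y-linked genes.

So yes, that library would conflict with its record. Use the alignments as they are, plot XIST against the Y-linked total, and trace any discordant sample's paperwork.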